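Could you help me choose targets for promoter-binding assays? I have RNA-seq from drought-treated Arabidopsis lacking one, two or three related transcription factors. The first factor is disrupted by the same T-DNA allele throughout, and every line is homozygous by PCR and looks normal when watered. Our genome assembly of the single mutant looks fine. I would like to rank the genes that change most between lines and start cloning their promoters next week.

Your ranking assumes that the lines differ only by the intended knockouts, so establish that before cloning. Descendants of one homozygous stock can inherit different rearrangements beside the same insertion, unnoticed by genotyping or in watered plants. Duplicated genes could then pass for regulatory targets, and the single mutant's assembly would not warn you.

1. Collect long reads from each line's RNA-seq seed generation, and assemble the locus line by line.
2. Scan several hundred kilobases each way, dividing windowed DNA depth by the genome median. Ratios near 1, 1.5 and 2 indicate no, heterozygous and homozygous duplication. Resolve the junctions with split reads.
3. Plot expression changes by chromosome position. A raised block of neighbours supports a dosage effect, without identifying a causal gene.
4. Genotype individuals for any variant, and test whether the expression changes follow it.
5. Prioritise targets that also respond in a genotype rebuilt with an independent allele of the first factor.

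Simply dropping duplicated genes from the ranking is insufficient, because their extra dosage can alter expression elsewhere.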